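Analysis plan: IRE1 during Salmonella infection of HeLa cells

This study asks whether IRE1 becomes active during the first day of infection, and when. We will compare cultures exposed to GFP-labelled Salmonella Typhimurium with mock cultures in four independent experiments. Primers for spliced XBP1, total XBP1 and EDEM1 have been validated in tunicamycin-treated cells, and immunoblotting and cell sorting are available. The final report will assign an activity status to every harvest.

The conventional analysis equates IRE1 activity with XBP1 splicing, which can give a complete false negative here. Infection can lower RTCB, the ligase that rejoins the cut transcript, while phosphorylated IRE1 signals to JNK independently of its RNase. EDEM1 requires spliced XBP1 and offers no independent confirmation.

**Sampling.** We will take RNA and phosphatase-inhibited lysates at 1, 4, 8 and 22 hours. The 1-hour sample is essential because phosphorylation may subsequently decline.

**Primary endpoint.** From immunoblots, we will compute the phospho-Ser724/total IRE1 ratio in infected cells divided by the same ratio in time-matched mock. Knockdown will establish band identity, and replicate variation will determine the threshold.

**Parallel endpoints.** Every harvest will be assayed for RTCB protein, XBP1 splicing and phospho/total JNK.

**Dependence.** Since other pathways activate JNK, we will compare two independent IRE1 siRNAs, 0.5 µM KIRA6 and 25 µM 4µ8C. Sensitivity to knockdown and KIRA6, with resistance to the RNase inhibitor 4µ8C, will support kinase signalling. KIRA6 also inhibits the RNase and other targets, so it will never be interpreted alone.

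**Discordant samples.** Where phosphorylation rises without splicing, we will challenge infected cultures with tunicamycin to test their ability to splice. We may also sort GFP-positive cells from bystanders.

**Classification.** Kinase signalling and splicing will occupy separate columns for each harvest.

- Reproducibly increased phosphorylation, preferably with IRE1-dependent JNK activation, will be classed as active IRE1.
- Increased IRE1-dependent splicing will be classed as active RNase.
- No change in either, with valid controls, will be classed as no detectable activation.
- Flat splicing without phosphorylation data will be classed as undetermined.

**Limitations.** Evidence across laboratories is inconsistent, so the analyst must check for the mismatch in each experiment. We will not infer RNA cleavage from phosphorylation, or claim that RTCB loss causes splicing failure without a rescue.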